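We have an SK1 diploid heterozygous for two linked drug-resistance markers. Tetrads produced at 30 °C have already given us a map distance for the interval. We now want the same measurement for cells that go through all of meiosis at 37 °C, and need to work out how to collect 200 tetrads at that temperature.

Sporulate on acetate agar for ten days, at both temperatures. This choice follows from how tetrads arise. Each requires a completed meiosis, so collecting T tetrads means screening T/f cells, where f is the four-spored fraction. Near the upper temperature limit, f depends heavily on culture method: most SK1 cells can sporulate on plates at 37 °C, while few do in shaken acetate. As f approaches zero, T/f becomes impractical. Therefore, spread YPD-grown cells on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, measure f at harvest, and screen about 200/f cells.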